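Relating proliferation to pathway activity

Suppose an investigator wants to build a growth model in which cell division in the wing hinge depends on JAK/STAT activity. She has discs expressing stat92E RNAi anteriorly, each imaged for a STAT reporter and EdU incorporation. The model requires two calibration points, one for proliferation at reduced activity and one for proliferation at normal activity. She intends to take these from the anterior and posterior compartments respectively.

The normal calibration point must come from separate control discs. Because JAK/STAT limits expression of its secreted ligand, Unpaired, the depleted anterior becomes an unusually rich ligand source. Posterior cells remain responsive and signal above their usual level. Labelling them normal would distort the activity axis and every growth prediction built on it.

For each compartment, calculate relative activity as background-corrected reporter intensity divided by the mean for the matching region of age-matched, driver-only discs. Scale the EdU-positive fraction in the same way. The posterior increase has no established size or range, so no standard correction can replace these measurements.

Keep the compartments separate when fitting, since posterior cells have a particular need for JAK/STAT in survival and cycling. Also stain for Nubbin and set aside any ectopic wing tissue, because the extra signal can change cell identity.

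If the model assumes undisturbed neighbours, collect its calibration data with dominant-negative Domeless. This truncated receptor sequesters Unpaired as it inhibits, although it may leave more residual activity.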